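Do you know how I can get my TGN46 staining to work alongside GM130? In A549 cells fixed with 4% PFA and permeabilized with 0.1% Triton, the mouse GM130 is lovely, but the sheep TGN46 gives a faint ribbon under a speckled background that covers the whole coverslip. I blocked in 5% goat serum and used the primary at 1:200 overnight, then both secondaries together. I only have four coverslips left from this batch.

The goat serum is the likeliest culprit. Anti-sheep secondaries cross-react strongly with goat IgG, so yours is probably labelling the block across the whole coverslip. If your anti-mouse secondary was raised in goat, the two secondaries can also bind each other, making speckles and using up the anti-sheep.

I would try this on one coverslip, assuming the remaining four haven't been blocked:

1. Permeabilize as before, then block for 45 to 60 minutes in 5% normal donkey serum in PBS. IgG-free BSA at 1 to 3% also works, but avoid milk and ordinary BSA, since anti-sheep can recognize bovine IgG.
2. Apply both primaries overnight at 4°C in the new block. Keep TGN46 at 1:200 for now, and don't reuse any antibody diluted in goat serum.
3. Wash three times for five minutes in PBS.
4. Use cross-adsorbed donkey anti-sheep and donkey anti-mouse at about 1:500 for an hour, checking that the anti-mouse is adsorbed against sheep or goat. Spin the diluted antibodies for 10 minutes at top speed in a microfuge to remove aggregates.
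5. Wash three more times and mount.

Treat a second coverslip identically but omit the sheep primary, and keep two in reserve. If you only have goat anti-mouse, apply the anti-sheep first, wash thoroughly, then add the anti-mouse. The control will reveal any GM130 signal crossing into the TGN46 channel.

If both coverslips are still speckled, replace the anti-sheep secondary. If only the fully stained one is, spin the primary and dilute it to 1:500. If the background clears but the ribbon stays faint, try 1:100 and your brightest fluorophore. A good result is a ribbon lying close beside GM130, slightly offset from it.

If all four have already seen goat serum, washing won't reliably remove it, so use a rabbit anti-TGN46 with your existing protocol. You can also test the new conditions on any freshly fixed A549 cells before risking this batch.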